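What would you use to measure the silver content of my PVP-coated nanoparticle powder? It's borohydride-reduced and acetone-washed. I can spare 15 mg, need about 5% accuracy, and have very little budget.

I'd use a Volhard titration, which is cheap and can manage 5%. TGA or ashing can read high because sodium borate survives acetone washing.

1. Weigh three 5 mg portions to 0.01 mg.
2. Warm each with 2 mL of 1:1 nitric acid in a fume hood until dissolved, ensuring the powder is acetone-free first. Gently boil off nitrogen oxides, which spoil the endpoint.
3. Cool, then add 10 mL of chloride-free water and 0.5 mL of saturated ferric alum.
4. Titrate to persistent faint orange with 5 mM thiocyanate, standardized against silver nitrate, using a microburette. After subtracting a blank, each mL represents 0.539 mg of silver.

If the first portion takes under 1 mL, send the rest for ICP-OES or flame AAS at a shared facility.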